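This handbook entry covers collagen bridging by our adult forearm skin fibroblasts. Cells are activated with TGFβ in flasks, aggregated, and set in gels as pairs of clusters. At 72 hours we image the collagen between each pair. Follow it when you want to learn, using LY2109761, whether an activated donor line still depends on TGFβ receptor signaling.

1. Titrate threefold from 0.25 to 20 µM against TGFβ-induced bridging, because suppression near 2 µM can vanish at 20 µM.
2. Repeat each dose without TGFβ, matching DMSO. Bridging above vehicle exposes stimulation by the drug, which requires MEK–ERK signaling.
3. Never approve a dose on SMAD silence and viability alone, since both persist during this rebound.
4. Judge receptor dependence at the lowest nontoxic dose that suppresses bridging and silences SMAD without raising phospho-ERK. Recheck each line, because these concentrations rest on limited evidence.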